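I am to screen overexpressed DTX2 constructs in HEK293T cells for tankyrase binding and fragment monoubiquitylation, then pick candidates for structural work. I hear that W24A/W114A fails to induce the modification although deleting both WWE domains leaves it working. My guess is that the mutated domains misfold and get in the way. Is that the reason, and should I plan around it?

The mismatch is real in this assay, so I should plan around it. My explanation is only a guess. Intact DTX2 might instead need its WWE domains to release a self-inhibition that deletion also removes.

Either way, I need 176-622, which drops only the WWE region. Trimming to the 384-622 core loses binding. I will compare wild type, mutant and deletion above empty-vector background, using three doses to match soluble protein. The active deletion shows sufficiency here, while intact DTX2 may still use its domains. Both 176-622 and full length go on my shortlist.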